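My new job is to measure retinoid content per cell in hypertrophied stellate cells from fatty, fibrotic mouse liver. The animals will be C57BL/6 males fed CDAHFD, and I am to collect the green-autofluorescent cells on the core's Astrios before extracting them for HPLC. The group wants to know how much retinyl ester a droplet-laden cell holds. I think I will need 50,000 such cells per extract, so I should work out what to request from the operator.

The number will only be useful if I know what went into the extract. Asking for maximum side scatter sounds right for droplet-laden cells, yet it gives mainly opaque ones with no distinct droplets. Only a quarter or so are intact, whereas the medium band gives about half. They're all bright green, and I can't assume they hold equal amounts of retinoid.

So I'll isolate and sort within one day, starting with a trial collection from each band. Using phase contrast and trypan blue, I'll count intact and opaque cells in those and in the starting suspension.

I also can't use the event counter as my denominator, since it overstates delivery. I'll count recovered cells myself. The events I need equal my target divided by both recovery and intact fraction, or about 150,000 if recovery is 60% and just over half are intact.

I'll request the medium band provided it clearly wins on intactness, and the entire bright population otherwise. I'll report retinoid per recovered cell alongside the intact fraction.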